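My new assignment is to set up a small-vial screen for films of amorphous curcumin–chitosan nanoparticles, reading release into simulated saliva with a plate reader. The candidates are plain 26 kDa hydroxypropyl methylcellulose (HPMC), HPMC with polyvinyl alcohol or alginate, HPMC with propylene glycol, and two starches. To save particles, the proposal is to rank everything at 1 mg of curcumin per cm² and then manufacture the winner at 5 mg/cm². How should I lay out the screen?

I need to do the ranking at 5 mg/cm². Matrices that look similar with little drug can separate sharply with more, and this HPMC film can release less than half as many milligrams after a fivefold increase. The cheap screen would not even give me a minimum.

It could also reward the wrong candidates. Polyvinyl alcohol or alginate at one-tenth of the HPMC mass improves the low-loading profile, yet fails at high loading and reduces entrapment. Substituting 5% w/w propylene glycol for glycerol does not restore release either. I can save particles by dropping those arms.

Hydroxypropyl starch releases most of the dose within four hours at the high loading. Unmodified pregelatinized starch avoids the collapse too, but levels off lower. Quicker disintegration is only a possible explanation, so I will not use it as a shortcut for ranking.

I will run plain HPMC and both starches at 5 mg/cm², each with a low-loading control, and compare mass and percentage released. Hydroxypropyl starch will be my lead, with follow-up work on its greater thickness, marginal uniformity failure and crystallization in accelerated storage.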